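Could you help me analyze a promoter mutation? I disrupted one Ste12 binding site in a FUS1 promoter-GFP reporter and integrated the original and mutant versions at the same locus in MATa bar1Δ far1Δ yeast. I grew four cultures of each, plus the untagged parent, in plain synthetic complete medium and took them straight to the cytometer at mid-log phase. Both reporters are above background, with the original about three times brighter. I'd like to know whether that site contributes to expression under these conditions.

Readings like yours arise because basal Ste12 activity drives some FUS1 transcription during ordinary growth. Added pheromone can raise reporter per cell severalfold regardless of promoter, which calls for scatter normalization and constitutive controls. Your cultures received none and share one background, so compare them directly.

Gate single cells identically, subtract the parent's median fluorescence from each culture's median, and divide the mutant average by the original average. Report that ratio with uncertainty across cultures. If it is clearly below one, conclude that the site contributes to basal expression.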